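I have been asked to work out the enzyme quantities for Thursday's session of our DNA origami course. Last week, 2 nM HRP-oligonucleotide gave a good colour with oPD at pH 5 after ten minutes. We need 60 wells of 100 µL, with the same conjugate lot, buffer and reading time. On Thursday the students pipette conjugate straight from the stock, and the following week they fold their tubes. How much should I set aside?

Would I need extra? I might if the HRP sat inside origami counted by DNA absorbance. Open tubes can be about fivefold less active per mole than free conjugate with oPD, and worse with TMB, while well-loaded closed cages can raise turnover roughly tenfold under other conditions. Labs disagree for untested reasons, so I would measure any such construct against free conjugate first.

Thursday's wells contain only free conjugate, though, so last week's concentration applies. I need 2 × 100 × 60 / 1000 = 12 pmol, plus pipetting spare. I'll check one well that morning as usual.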